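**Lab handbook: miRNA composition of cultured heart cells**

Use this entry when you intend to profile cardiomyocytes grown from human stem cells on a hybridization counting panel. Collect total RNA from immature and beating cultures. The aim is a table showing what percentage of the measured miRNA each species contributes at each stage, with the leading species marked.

Percentages taken straight from counts would all be inflated if the panel missed an abundant miRNA. That happens with miR-124 in induced human neurons, so check heart cells too.

1. Run qPCR for expected cardiac miRNAs, because confirming top counts cannot expose omissions.
2. Include at least two anchors, well detected on both platforms, to link the scales.
3. For missed targets, average anchor counts × 2^(anchor Cq − target Cq), which assumes near-doubling and comparable responses.
4. Calibrate against synthetic RNA, because unequal responses skew percentages.
5. Recompute shares, labeling the additions as qPCR-derived estimates.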